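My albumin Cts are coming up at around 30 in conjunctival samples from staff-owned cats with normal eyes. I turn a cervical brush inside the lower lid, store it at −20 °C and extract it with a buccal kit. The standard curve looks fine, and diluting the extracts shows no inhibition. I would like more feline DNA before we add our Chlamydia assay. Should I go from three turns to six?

Extra scrubbing addresses only cell detachment, and cells count for nothing unless they are also picked up and freed into the lysis buffer. Try a small, soft flocked swab instead. In normal feline eyes, it tends to bring host Cts forward by two to three cycles, or about five times the template.

Brands may differ, so use both tools on your next volunteers, one per eye by coin toss, leaving extraction unchanged. Judge by the average within-cat Ct difference, because variation between cats can hide the gain. Chlamydia sensitivity needs separate checking in infected animals.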